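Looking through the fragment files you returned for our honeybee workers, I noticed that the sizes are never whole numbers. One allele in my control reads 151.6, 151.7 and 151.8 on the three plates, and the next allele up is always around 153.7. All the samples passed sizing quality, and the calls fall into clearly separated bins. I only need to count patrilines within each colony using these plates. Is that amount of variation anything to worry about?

No, that is excellent repeatability. Sizes are estimated from migration against a size standard, so decimals are expected, and your control's 0.2 bp spread is only a tenth of the gap to the next allele.

Use the existing bin calls, with the same label for each allele on all three plates, such as 152 and 154 here. Avoid rounding the raw sizes in a spreadsheet, because an allele reading 151.4 and 151.6 would split in two and could create a false patriline.

You can go ahead and infer each queen's genotype from her workers, then count the distinct paternal combinations. If a patriline rests on one worker differing at one locus, glance at that trace before counting it.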